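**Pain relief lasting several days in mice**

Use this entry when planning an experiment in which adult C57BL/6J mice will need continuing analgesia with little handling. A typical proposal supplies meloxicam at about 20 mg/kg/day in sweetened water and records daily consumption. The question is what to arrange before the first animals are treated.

1. **Choose a steadier drug for the bottle, trying carprofen first.** Even at target intake, meloxicam ends the light phase below its estimated therapeutic range. Five days inflames the gut in healthy mice of both sexes and brings roughly a tenth of females to humane endpoints.
2. **After day one, measure plasma drug as each lighting phase ends.** Use a few mice per sex. Morning values alone conceal evening lows.
3. **Weigh every mouse daily.** Marked loss or low evening levels require a new regimen, regardless of cause.
4. **Score pain and examine gut tissue.** Whether carprofen relieves pain better is still an open question, and normal weight can hide intestinal damage. Give rescue analgesia when needed.
5. **Do not fall back on repeated meloxicam injections.** At 10–20 mg/kg they can cause gastric ulcers or death. Smaller doses lack evidence of safe, unbroken coverage.
6. **Match the regimen to the duration.** One 5 mg/kg subcutaneous meloxicam dose sustains levels for six hours at most. Use it for brief, mild pain and confirm relief. For days, validate carprofen.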